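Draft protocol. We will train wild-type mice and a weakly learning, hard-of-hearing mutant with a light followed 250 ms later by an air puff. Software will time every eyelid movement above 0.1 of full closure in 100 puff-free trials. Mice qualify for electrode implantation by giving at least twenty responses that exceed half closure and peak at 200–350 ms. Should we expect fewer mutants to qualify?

Comments. Poor hearing is no obstacle, since the cue is a light.

More interesting is that one detector will time both strong and weak responders. Wherever noise passes a threshold, it makes up more of the weaker group's record. At 0.1 closure, small random lid movements can thus make a poor learner's onsets and peaks look mistimed, and a comparison of mean latencies would need adjustment for each trial's amplitude.

Those movements may well enter your files. However, qualification depends on a count of responses above half closure, and no number of small twitches can raise or lower that count. Fewer mutants will probably qualify, because they really make fewer large responses. Proceed as drafted.

1. Train both groups and record the 100 puff-free trials.
2. Run the usual detector.
3. Count responses above half closure that peak at 200–350 ms.
4. Implant the mice with twenty or more.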